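## Mouse injection timing does not transfer to monkeys

In cynomolgus embryos, CRISPR reporter knock-in works best with zygote injection. Two-cell injection yields a much lower share of positive embryos, and four-cell injection the lowest, even when every blastomere is injected. In mice, two-cell injection beats zygote injection, so carrying mouse timing across species is unsafe. Waiting one more division to approach the monkey's later genome activation does not recover the advantage.

## What to do

Inject zygotes, and transiently knock down POLQ with CasRx. In cynomolgus embryos, knockdown adds roughly 25 percentage points to the reporter-positive rate.

1. PCR-amplify and purify a linear donor with roughly 800-bp homology arms.
2. Prepare 10 µl of RNase-free mix containing Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl), donor (100 ng/µl), CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each).
3. Confirm two pronuclei six hours after sperm injection, then inject 1–3 pl.
4. Culture in HECM-9 at 37 °C with 5% CO2, adding 5% FBS from eight cells.
5. Score blastocysts by fluorescence or genotyping.

## What is known of why

Homology-directed repair operates mainly in S and G2 and shares end resection with POLQ-dependent microhomology-mediated end joining. CasRx degrades POLQ RNA without altering the gene.

A short G2 phase and inaccessible chromatin are possible explanations for poor four-cell knock-in. Later injection could instead damage embryos or produce mosaics with too few fluorescent cells to score. Zygote injection is preferable whichever is right.

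## Checking your system

If your system differs or yields stay low, split embryos among zygote injection, two-cell injection and zygote injection with knockdown, scoring fluorescence and junction PCR per injected embryo. Keep zygotes unless later injection repeatedly wins, and measure POLQ RNA before dropping a knockdown that seems unhelpful.

## Where this applies

The stage ranking holds at cynomolgus CDX2 with Cas9 mRNA and a linear mCherry donor. It is untested for other loci, donors, primates or Cas9 protein, so start with zygotes there too.

Knockdown improves reporter knock-in at monkey CDX2 and H3.3B and at many mouse loci, though some sites gain little. In mice, it adds to the two-cell advantage, so combine the two. It causes no detected harm to mouse development or birth rate, but monkey live births and genomic safety remain untested.

For monkey knock-ins, inject zygotes and include CasRx knockdown of POLQ by default.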